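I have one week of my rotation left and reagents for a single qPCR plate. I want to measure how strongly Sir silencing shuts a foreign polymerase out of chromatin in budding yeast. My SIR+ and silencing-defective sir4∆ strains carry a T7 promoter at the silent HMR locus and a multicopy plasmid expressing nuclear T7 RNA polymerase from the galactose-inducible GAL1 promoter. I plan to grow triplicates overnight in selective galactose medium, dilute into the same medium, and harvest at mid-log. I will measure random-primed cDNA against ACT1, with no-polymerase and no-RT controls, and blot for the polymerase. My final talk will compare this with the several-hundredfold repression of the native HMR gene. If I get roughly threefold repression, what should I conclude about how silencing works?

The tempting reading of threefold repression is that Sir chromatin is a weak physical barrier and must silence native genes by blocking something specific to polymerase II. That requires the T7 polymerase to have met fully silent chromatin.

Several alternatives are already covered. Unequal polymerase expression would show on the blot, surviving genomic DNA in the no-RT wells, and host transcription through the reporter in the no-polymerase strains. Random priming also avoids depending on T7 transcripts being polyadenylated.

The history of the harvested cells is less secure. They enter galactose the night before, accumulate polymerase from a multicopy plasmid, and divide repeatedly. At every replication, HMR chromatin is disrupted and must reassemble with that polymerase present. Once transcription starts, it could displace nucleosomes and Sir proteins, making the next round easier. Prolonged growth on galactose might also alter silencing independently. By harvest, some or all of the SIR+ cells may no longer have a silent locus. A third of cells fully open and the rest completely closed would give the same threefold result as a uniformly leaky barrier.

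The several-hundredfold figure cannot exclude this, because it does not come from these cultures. Nor would measuring the native gene alongside settle it, since T7 polymerase might gain a lasting foothold at its own promoter while a neighbouring gene stayed quiet. The direct remedy is to let silent chromatin form without the polymerase, then challenge it for about one generation or less, before escape has had much time to accumulate.

The triplicates should therefore be kept off galactose and grown in selective 2% raffinose, which avoids the lag caused by glucose repression. At mid-log, galactose should be added to 2%, with RNA and protein harvested two hours later. The planned blot will show whether both strains have made comparable polymerase by then.

Two strains under short induction, overnight induction and no-polymerase conditions give eighteen samples. The reporter and ACT1 in duplicate take 72 wells, leaving 24 for no-RT and water controls. If the early SIR+ signal is indistinguishable from background, repression should be reported as a lower bound.

Stronger repression after the short induction is the expectation, although its size cannot be predicted from this design. That result would mean that silent chromatin obstructs T7 polymerase but leaks under sustained exposure. Threefold from overnight cultures alone would establish neither a weak barrier nor a mechanism specific to polymerase II, so the talk should rest on the early measurement, with its induction time stated.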